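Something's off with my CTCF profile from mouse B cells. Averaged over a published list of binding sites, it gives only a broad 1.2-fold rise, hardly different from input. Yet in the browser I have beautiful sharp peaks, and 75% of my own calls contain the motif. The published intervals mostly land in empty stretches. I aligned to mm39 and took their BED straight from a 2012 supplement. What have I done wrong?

Almost certainly you have a genome build mismatch. A 2012 mouse supplement is most likely in mm9, and those coordinates point to different sequence in mm39. Your sharp peaks and 75% motif rate say the ChIP itself is good.

Check the paper's methods or GEO record for the assembly, then convert the BED with UCSC liftOver. For mm9, use a direct chain to mm39 if offered, or go through mm10. Nearly all intervals should convert. Replot around the interval centres, using 2 kb on each side and 10 bp bins, and you should see a sharp central peak well above input.

If the build isn't stated, extract the sequences under about a thousand intervals from mm8, mm9 and mm10 with bedtools getfasta, and scan them for the CTCF motif. The right assembly will show strong enrichment near the centres.

Should none of them work, check that the columns really are chromosome, start and end, and that a spreadsheet hasn't scrambled the rows. The fallback is to realign their raw reads to mm39 and call peaks yourself, or lift over an ENCODE mm10 CTCF set from the CH12 B cell line.

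Check the build of your blacklist and gene annotation too, since mismatches there also run without any error.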